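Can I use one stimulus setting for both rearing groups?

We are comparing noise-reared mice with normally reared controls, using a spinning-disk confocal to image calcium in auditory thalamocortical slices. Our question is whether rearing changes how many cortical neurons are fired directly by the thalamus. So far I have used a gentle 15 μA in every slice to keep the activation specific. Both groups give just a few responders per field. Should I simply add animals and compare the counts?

Fix the stimulation first, because more animals will not correct an undercount. A gentle stimulus is specific only if direct spiking is recruited before network activity. In this preparation, recurrent bursts called UP states often have the lower threshold, so a current that avoids them misses most direct targets. Turning it up in normal ACSF is no better, since imaging then counts burst participants too. A group difference could merely reflect how easily the cortex bursts.

Apply the same calibration rule to every slice, and let the current vary.

First, locate the strongest early layer 4 field response and image there. Record from layer 5 for the rest of the session, treating prolonged multiunit discharge (0.5–3 kHz) as an UP state. Deliver four pulses at 40 Hz in normal ACSF, raising the amplitude until successive trials all produce one. Image this as your reference.

Next, switch to high-divalent ACSF, made with 4 mM CaCl₂ and 4.2 mM MgCl₂ and without sulfate or phosphate. The decisive test is that the same current now produces no UP states but an undiminished early field potential. Should bursting continue, try less current and repeat the test in both solutions. Expect to land around 50–100 μA.

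Collect your map in this solution from the mean of at least nine trials free of UP states. A responder has ΔF/F more than three baseline standard deviations high over roughly 130 ms. Then return to normal ACSF and confirm recovery.

In each group, patch a sample to check for monosynaptic timing (latency below 10 ms, jitter below 1 ms), and measure spike detection with cell-attached recordings. Apply CNQX with APV last, and exclude cells that still fire as antidromic.

Report the currents with your counts, and remember that high divalents raise spike threshold and can conceal targets. The threshold order is not firmly established, so run an intensity series in both groups. Normal ACSF may do if both show reliable, pulse-locked spikes far below the burst threshold.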